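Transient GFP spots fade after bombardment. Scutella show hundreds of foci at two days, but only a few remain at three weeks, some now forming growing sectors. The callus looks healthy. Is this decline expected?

Yes, this is expected, and growing green fluorescent sectors on healthy callus are just what you want at three weeks.

Most early foci come from DNA that reached the nucleus but never integrated. Expression peaks at around one to three days, then fades over a week or two as that DNA is degraded or diluted, and some hit cells die. Only a small fraction, typically a few percent at most and often far less, integrate the DNA and keep dividing. A sector that is still expanding is very likely stably transformed, whereas a lone bright cell rarely comes to anything.

I would leave the bombardment settings alone and carry on as follows:

1. Mark the growing sectors on the plate base and check them weekly. Keep viewing brief to limit heating and drying.
2. Subculture every two to three weeks, maintaining selection if you use it. Once a sector reaches 2 to 3 mm, separate it with a little surrounding callus, since tiny pieces often stall.
3. Track each scutellum separately, treating plants from the same one as a single event until shown otherwise.
4. Move compact, embryogenic sectors to regeneration promptly, usually three to six weeks after bombardment. Prolonged culture reduces regeneration and fertility.
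5. Screen plantlets by their roots, because chlorophyll masks GFP in leaves. Confirm by PCR once they are established, then check inheritance in the T1.

If a sector looks doubtful, compare it with unbombarded callus and switch to a red filter set. Wounded or dying tissue tends to glow in both channels, while GFP should show only in the green. It is also worth keeping vigorous dark callus that survives selection, since it may carry your other genes without expressing GFP.

Judge the experiment by independent plants per hundred scutella, with roughly one to five being a reasonable result for wheat or barley.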